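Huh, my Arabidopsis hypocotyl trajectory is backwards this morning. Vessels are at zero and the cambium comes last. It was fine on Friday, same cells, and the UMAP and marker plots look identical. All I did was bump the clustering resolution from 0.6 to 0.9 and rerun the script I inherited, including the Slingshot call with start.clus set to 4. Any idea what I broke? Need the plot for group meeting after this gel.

Changing the resolution renumbered your clusters, so 4 is almost certainly now a vessel cluster, and Slingshot started where it was told to. The UMAP looks identical because it doesn't depend on clustering resolution. Your data are fine.

- For group meeting, set the resolution back to 0.6 and rerun with the same seed. That should restore Friday's plot.
- To keep 0.9, make a dot plot of PXY, WOX4 and ANT by cluster, alongside the vessel markers VND7 and XCP1. Set start.clus to the cluster with high cambial and low vessel expression, then rerun Slingshot. If the cambium has split, choose the part with the least differentiation marker expression.

Check end.clus and any hard-coded cluster names too, as those numbers will also be stale at 0.9. Don't just reverse the pseudotime values, because the root also determines how branches are drawn. Before exporting, confirm that WOX4 is early and XCP1 late.

Afterward, have the script pick the starting cluster by its mean cambial marker score so renumbering can't catch you again.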